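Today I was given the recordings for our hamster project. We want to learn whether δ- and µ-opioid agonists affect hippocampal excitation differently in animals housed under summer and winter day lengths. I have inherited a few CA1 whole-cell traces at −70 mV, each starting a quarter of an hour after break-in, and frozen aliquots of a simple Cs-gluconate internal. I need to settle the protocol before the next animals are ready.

A rushed experiment could label both groups unresponsive when my pipette had already exhausted the response. Dialysing out polyamines frees calcium-permeable AMPA receptors from block and can double EPSCs even at this voltage. Since δ agonists and tianeptine probably enhance currents by the same route, they could add nothing afterwards. The inherited traces begin too late to tell me whether that happened.

I will make fresh internal containing 100 µM spermine. With GABA-A and NMDA receptors blocked, I will evoke responses at about one fifth of maximum, beginning immediately after rupture. The average at 10–15 minutes divided by the average of the first 30 seconds should stay near one. Only then will I add agonist, reading its effect after 10–20 minutes.

I cannot assume hamsters behave like young mice, especially as laboratories get differing results. I will therefore interleave spermine-free cells under both day lengths.

The µ agonist needs field recordings with and without GABA-A blockade too, because some such drugs only reduce inhibition even when polyamines are undisturbed.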